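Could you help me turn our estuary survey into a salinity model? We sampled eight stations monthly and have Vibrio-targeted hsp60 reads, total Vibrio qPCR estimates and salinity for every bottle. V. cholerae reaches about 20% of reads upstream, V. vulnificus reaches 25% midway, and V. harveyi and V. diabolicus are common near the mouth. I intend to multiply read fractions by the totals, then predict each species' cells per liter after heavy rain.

Your reads arise when DNA is extracted from cells and its hsp60 copies compete for amplification. Each species' share therefore reflects both its abundance and its yield per cell. V. cholerae and V. vulnificus tend to yield disproportionately many reads. Each has the gene on both chromosomes, which may contribute along with primer affinity.

At your shares, expect roughly twofold inflation, which would pass straight into cells per liter. It shrinks where efficient amplifiers dominate, so it could also bend your salinity curves. Halving would not fix that. Of the following steps, the third and fourth matter most.

1. Assemble genome-derived hsp60 references trimmed to your amplicon, labeling both copies where present.

2. Discard off-target reads, starting with a requirement of 90% identity to a Vibrio reference, since looser cutoffs can admit Photobacterium. Classify the remainder and sum the copies within species.

3. Prepare even and uneven mixtures of counted cells of your main species. Treat them exactly like the survey samples, including extraction.

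4. From the even mixture, calculate e = read share / cell share for every species. Convert each bottle's read shares r to cell shares with p_i = (r_i/e_i) / Σ(r_j/e_j). For uncalibrated species, try a range of efficiencies and keep the resulting interval.

5. Check that this recovers the uneven mixtures, and use the remaining errors to judge uncertainty. Deeper sequencing and matching replicates cannot expose a shared bias.

6. Multiply corrected shares by the qPCR totals, expressed as cells per liter. Flag bottles with few vibrios, which give few usable reads. Fit your model across the uncertainty range.

The expected inflation has narrow support, from one primer pair and without confirmation in field samples. Your primers, strains, cycling conditions or accompanying species could alter or reverse it. Until your mixtures settle that, label predictions for these two species as probably too high.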